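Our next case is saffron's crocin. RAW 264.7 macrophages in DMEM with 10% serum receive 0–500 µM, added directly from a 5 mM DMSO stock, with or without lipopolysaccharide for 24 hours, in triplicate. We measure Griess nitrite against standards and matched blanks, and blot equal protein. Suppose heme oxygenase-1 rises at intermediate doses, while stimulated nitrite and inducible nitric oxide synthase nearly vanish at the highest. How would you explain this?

Start with what the macrophage receives. Reaching 500 µM from a 5 mM stock takes a tenfold dilution, so the top wells contain 10% DMSO, about 1.4 M. Even 100 µM brings 2%, whereas these cells are usually kept at roughly 0.1–0.5% or less. As described, the solvent rises with every dose.

Within seconds of the top addition, the cell loses water, then swells back as DMSO enters. Over the following minutes and hours, its membranes, mitochondria and signalling are disturbed, just when it should be responding to lipopolysaccharide and making inducible nitric oxide synthase. By 24 hours, many cells will probably be detached or dead, having made little enzyme or nitrite. Equal protein loading cannot correct this, because it merely samples more of the damaged remainder. At intermediate doses, a cell in 1–2% DMSO may survive, but the solvent can itself dampen inflammatory signalling and induce heme oxygenase-1.

Crocin's colour could also affect the Griess reading, but it absorbs mainly near 440 nm, away from the 540 nm measurement. Your matched blanks cover that, and colour would not remove a band from a blot. Those blanks cannot reveal what solvent does to living cells.

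I would attribute the near disappearance of nitrite and synthase mainly to DMSO toxicity and suppression, and would expect 10% DMSO alone to reproduce it. The heme oxygenase-1 rise could come from crocin, solvent or both, so these data do not show that crocin suppresses inflammation through that enzyme. Crocin is water-soluble, so dissolve it in medium, or use a much stronger stock with DMSO held constant and low in every well. Repeat with a 24-hour viability measurement, and run the original DMSO concentrations without crocin, with and without lipopolysaccharide, to see how much of the pattern they explain.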